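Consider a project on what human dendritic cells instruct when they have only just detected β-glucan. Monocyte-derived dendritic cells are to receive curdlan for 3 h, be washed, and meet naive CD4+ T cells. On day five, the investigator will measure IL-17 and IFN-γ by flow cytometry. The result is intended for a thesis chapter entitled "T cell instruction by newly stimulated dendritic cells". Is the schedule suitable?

A priming time should be judged against the claim it has to support. Trouble arises when a 3 h experiment is used to describe the characteristic response to curdlan. In this system, about three quarters of IL-17+ cells co-produce IFN-γ after 3 h of priming, but only about one in five does after 48 h, because the briefly primed dendritic cells deliver too little active TGF-β. A general claim about the stimulus therefore calls for 48 h priming and a TGF-β1 add-back in the short arm.

Here, however, both the question and the chapter concern newly stimulated cells. Their limited supply of active TGF-β is part of the biology being described. Waiting two days would replace the state of interest with a different one, and no add-back is needed simply to record what the early cells instruct.

The investigator should keep the 3 h schedule, co-culture at 1:1 for five days, and report total IL-17+ frequency together with the IFN-γ+ share of those cells, describing both as the response to dendritic cells primed for 3 h.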